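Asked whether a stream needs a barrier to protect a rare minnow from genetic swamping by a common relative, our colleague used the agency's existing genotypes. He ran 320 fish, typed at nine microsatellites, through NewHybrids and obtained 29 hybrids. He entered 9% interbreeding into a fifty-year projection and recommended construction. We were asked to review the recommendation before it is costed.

The projection depends on hybrids whose existence has not been shown. Fully isolated species can share allele lengths, and with nine loci NewHybrids can mistake about a tenth of pure fish for hybrids. His entire input could be classification error.

Because that figure is only a loosely supported guide, he should calibrate this panel. He needs pure populations of both minnows, near the stream and far away, from which to simulate parentals, F1s, F2s and backcrosses. Under his original settings, the proportion of parentals called hybrids, times 320, gives the expected false count. Unless 29 exceeds it beyond its uncertainty, the count gives no grounds for a barrier.

He should also see which fish remain flagged in Structure at K = 2, in subsets, and with references added or withheld. Inconsistent cases remain unproven. Before money is committed, candidates and references should be examined for mixed ancestry at thousands of SNPs. Finding none where the minnows live together would support strong isolation. We recommend suspending the projection until the calls are verified.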